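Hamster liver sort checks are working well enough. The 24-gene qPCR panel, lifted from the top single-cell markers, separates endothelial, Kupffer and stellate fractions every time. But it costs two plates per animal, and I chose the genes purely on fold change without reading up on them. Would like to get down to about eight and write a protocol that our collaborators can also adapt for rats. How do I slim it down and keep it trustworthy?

I'd keep two markers per fraction and two reference genes, choosing from the qPCR data you already have. Rank markers by their worst separation across animals, favouring a Cq below about 28 in the right fraction and a gap of at least five cycles from the others.

Then read up on the finalists, dropping anything driven by digestion stress, inflammation or activation, such as Fos, Il1b or Acta2. Good candidates are Stab2 and Clec4g for sinusoidal endothelium, Clec4f and Vsig4 for Kupffer cells, and Lrat with Dcn or Reln for stellate cells. Prefer those already working in your panel. For references, test a few such as Rpl18, Hprt1, Tbp and Ppia, keeping the two steadiest across fractions. I'd add Alb as a ninth, since the others won't reveal hepatocyte carryover.

If a finalist's name makes no sense for its cell type, BLAST its protein from your hamster reference against rat to confirm the orthologue. Less polished annotations occasionally give a gene another gene's name, so your primers could work well while rat primers designed from that name target something unrelated.

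Nine genes in duplicate across three fractions, unsorted liver cells and a no-template control take 90 wells. The six spare wells can hold a duplicate no-RT control for each fraction, using the assay most vulnerable to genomic DNA.

Before switching, reanalyse your old runs using only the retained genes, then run both panels on three new animals. Spike each fraction with 1%, 5% and 10% of the others, ideally by cell number, and set pass limits from those mixtures. This shows whether you can detect a bad sort. If both markers of an unwanted type rise, suspect contamination. Endothelial signal in Kupffer fractions deserves particular attention because those cells can stick together, so check it by flow or microscopy.

In the protocol, record RNA input, primers, transcript accessions, pass limits and a reserve marker per cell type. Your collaborators should design rat primers across exon junctions, confirm 90 to 110% efficiency and a single melt peak, and repeat the mixtures to set their own limits. If either lab studies injured liver, revalidate there, since these identity markers can fall with disease.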